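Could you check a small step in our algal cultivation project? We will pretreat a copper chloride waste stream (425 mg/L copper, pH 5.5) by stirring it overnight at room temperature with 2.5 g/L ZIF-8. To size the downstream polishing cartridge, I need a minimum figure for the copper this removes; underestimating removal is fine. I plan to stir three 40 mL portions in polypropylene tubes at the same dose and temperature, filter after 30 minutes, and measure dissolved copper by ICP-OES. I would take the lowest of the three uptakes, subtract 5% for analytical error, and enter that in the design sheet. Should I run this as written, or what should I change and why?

The test records copper removed after 30 minutes, while the cartridge receives whatever remains dissolved after a night of stirring. The first is a floor for overnight removal only if uptake never falls with time. That is reasonable for a stable sorbent approaching equilibrium, so the issue is whether ZIF-8 stays the same material in this liquor.

The stream contains about 6.7 mM copper, and the dose supplies about 11 mM framework zinc. ZIF-8 is vulnerable to mildly acidic water, and copper competes strongly for its imidazolate linker. There is enough copper to displace roughly 60% of the zinc, so extensive alteration of the solid is plausible. Copper captured early might stay in a copper imidazolate or basic chloride precipitate, helped by the rise in pH. It might also partly return as soluble linker complexes or filter-passing fines as the crystals break down. The stated facts do not establish which prevails, so the early reading could exceed the final uptake.

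Taking the lowest of three results and subtracting 5% covers scatter and analytical error, but all three tubes would share any later release. Other errors are smaller. Polypropylene walls will hold a negligible share of the 17 mg of copper in each tube, ICP-OES handles these concentrations easily after dilution, and dose and temperature already match the process.

Copper removed also need not equal cartridge capacity saved. Exchange can release one zinc ion per copper ion, about 440 mg/L for complete removal, and zinc can occupy a general metal-binding medium. The same filtrates can supply that figure.

Stir the three tubes for the full overnight process time before filtering, then enter the lowest uptake less 5%. Later copper release is a credible risk, though unproven, so the 30-minute value cannot be trusted as a minimum. Measure zinc in the same ICP-OES run and account for it when sizing the cartridge.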